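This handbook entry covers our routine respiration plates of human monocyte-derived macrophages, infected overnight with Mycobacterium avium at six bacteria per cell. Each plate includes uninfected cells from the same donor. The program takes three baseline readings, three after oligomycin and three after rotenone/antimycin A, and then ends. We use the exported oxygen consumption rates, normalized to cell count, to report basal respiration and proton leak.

1. Read the injection log. FCCP given before rotenone/antimycin A can inflate the final rate in heavily infected macrophages, which makes separate background wells necessary. This program contains no FCCP, so the ordinary calculation applies.
2. Take each well's lowest rate after rotenone/antimycin A as its own background, because infection itself can change non-mitochondrial oxygen use.
3. Subtract that value from the third baseline reading to isolate basal mitochondrial respiration.
4. Subtract it from the lowest oligomycin reading to obtain proton leak, since ATP synthase is then blocked.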